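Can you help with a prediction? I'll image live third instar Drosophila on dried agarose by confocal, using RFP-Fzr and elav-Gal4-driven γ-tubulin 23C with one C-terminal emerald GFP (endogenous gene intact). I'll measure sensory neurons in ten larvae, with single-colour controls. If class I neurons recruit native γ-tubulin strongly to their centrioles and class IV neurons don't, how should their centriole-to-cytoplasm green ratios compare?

Tagged γ-tubulin became a standard centrosome marker largely in dividing cells and embryos. It relies on the fusion entering normal γ-tubulin complexes, and on the centrosome concentrating those complexes well above the cytoplasmic pool. Your neurons are postmitotic, so strong recruitment can't normally be taken for granted, but that is exactly what you are supposing for class I.

The first thing I'd consider is whether GFP stops the fusion from following the native protein, making an active centrosome look empty. To erase your difference, it would have to block incorporation almost completely. C-terminal GFP fusions of γ-tubulin generally localize well, including in flies, and the intact endogenous gene supplies untagged subunits for mixed complexes. Recruitment uses those same complexes in neurons, so I see little reason for a failure here. Dividing neuroblasts expressing the fusion would make a convenient positive control.

The other consideration is that Gal4 expression adds free cytoplasmic protein, which raises your denominator. That can compress the ratio, but hiding strong recruitment to such a small spot would take a very large excess. Differences in elav-Gal4 strength between classes could alter the size of the gap, but would not readily create a punctum where nothing is recruited. RFP-Fzr lets you locate the centriole even when there is no green spot, and your single-colour controls cover bleed-through.

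You should see a clearly higher centriole-to-cytoplasm green ratio in class I neurons, with a green punctum on the RFP-Fzr spot and a ratio well above 1. Class IV neurons should sit near 1, with the red spot lying in diffuse green. The exact class I value will depend on expression and on the size of your measurement region, so use the same small region for both classes and keep the nucleus out of the cytoplasmic reference.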